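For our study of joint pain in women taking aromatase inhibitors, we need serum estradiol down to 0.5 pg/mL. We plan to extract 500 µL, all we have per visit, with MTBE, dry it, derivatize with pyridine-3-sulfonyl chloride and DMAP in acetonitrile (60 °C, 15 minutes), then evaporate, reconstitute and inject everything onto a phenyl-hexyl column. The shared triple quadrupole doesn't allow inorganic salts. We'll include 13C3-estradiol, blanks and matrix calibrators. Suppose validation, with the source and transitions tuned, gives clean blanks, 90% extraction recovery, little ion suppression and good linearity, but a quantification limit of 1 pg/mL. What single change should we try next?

At 0.5 pg/mL we have only 0.25 pg of estradiol in the tube, and we need about twice our present signal relative to noise. More serum is unavailable, we already inject everything, and perfect extraction would add only about a tenth. Clean blanks and little suppression also suggest that further cleanup has little to offer, even though leftover DMAP travels onto the column.

We could consider underivatized estradiol in negative mode with ammonium fluoride, but the instrument rule excludes that additive. A different tag might ionize or fragment better, although it would mean retuning before we know whether our present tag is being used efficiently.

That is the gap in our validation. Extraction recovery tells us how much estradiol reaches the reaction, but says nothing about how much leaves as the compound we monitor. Estradiol has a phenol and a secondary alcohol at carbon 17. In aqueous bicarbonate, sulfonylation strongly favours the phenolate, and water consumes excess reagent. We instead have hot acetonitrile, a large reagent excess and DMAP, a catalyst that promotes sulfonylation of alcohols. A substantial share could become the doubly sulfonylated product, or go on to substitution or elimination products, all invisible to our transitions from m/z 414. The carbon-labelled standard and calibrators would divide in the same way, so ratios and linearity would look excellent while absolute signal suffered.

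We can get the more selective chemistry without breaking the salt rule, because the rule concerns what enters the instrument. The derivative will partition into MTBE while bicarbonate stays in the water, and that transfer should cost us little.

Our next change will be to replace the DMAP conditions with aqueous sodium bicarbonate and acetone, extracting the product into MTBE before drying and injecting. We will compare absolute peak areas and signal-to-noise for identical low serum spikes prepared both ways, since internal standard ratios would conceal any gain. We are moderately confident of an improvement, though a full doubling remains uncertain.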